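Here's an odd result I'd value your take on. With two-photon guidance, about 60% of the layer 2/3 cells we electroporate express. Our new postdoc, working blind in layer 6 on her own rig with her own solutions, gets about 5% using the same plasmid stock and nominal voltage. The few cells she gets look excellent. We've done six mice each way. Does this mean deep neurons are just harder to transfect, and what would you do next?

No, because depth is confounded with guidance, operator, rig and solutions. I'd bet on blind targeting, since she can't see whether she's on a soma, a process or a glial cell. Her excellent cells show that layer 6 can express well, although any she killed would be invisible.

I'd go in this order:

1. Compare the rigs and recipes before using more mice. Measure the pulses through a 10 MΩ load, checking polarity, amplitude and width, because the same setting needn't give the same output. Match pipettes, DNA concentration and solution. If hers is saline or ACSF, try potassium gluconate internal solution first, since sodium-rich solutions may give poor expression in blind work even when contacts look good.
2. Have her work blind in layer 2/3 on your rig while someone silently watches the two-photon image. About 15 to 20 attempts will show what she contacts and whether it fills. If she misses somata, require an 8 to 10% resistance rise and clear spikes before pulsing. For silent cells, evoke spikes with single 2 to 5 ms pulses of 10 to 200 nA.
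3. Have her interleave blind layer 2/3 and layer 6 attempts on her rig, about 20 each across two or three mice. Poor yield in both implicates technique or rig, while a deficit only in layer 6 implicates depth.

Even then, suspect dirty tips before biology. Use a fresh pipette per track, keep positive pressure during descent, and reduce it near the target. Expect blind yield to stay below 60%, so plan more sites per mouse.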